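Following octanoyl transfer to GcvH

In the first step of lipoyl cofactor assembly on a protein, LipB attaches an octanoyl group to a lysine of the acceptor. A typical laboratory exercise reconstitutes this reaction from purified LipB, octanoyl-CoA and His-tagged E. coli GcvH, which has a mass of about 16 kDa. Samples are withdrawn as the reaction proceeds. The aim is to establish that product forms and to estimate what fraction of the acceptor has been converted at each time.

The two forms can be separated by 12% SDS-PAGE, on which octanoyl-GcvH migrates below apo-GcvH. A calculation from mass would reject this technique, since 126 Da should cause only an undetectable upward shift. Small acidic proteins, however, bind SDS poorly and often defy such calculations. Whether this shift reflects detergent binding, charge or conformation is unknown. Native gels at 12% distinguish the pair less clearly, and higher percentages would need testing with standards.

1. Prepare 25 µM GcvH and 75 µM octanoyl-CoA in 50 mM Tris-HCl, pH 8.0, containing 200 mM NaCl. Add LipB to 5 µM at 30 °C, omitting it from one control.
2. Sample frequently for 30 minutes and finally at two hours. Turnover is slow, at roughly 0.2 per minute.
3. Deliver each sample directly into SDS loading buffer, to a final strength of 1×, and keep it at −20 °C.
4. Run a mixture of apo protein and endpoint material on a 12% SDS gel. Vary the load and running time until two clean bands appear.
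5. Run the samples with apo and no-enzyme lanes. Identify bands from these controls, because the ladder is unreliable for GcvH.
6. Measure both GcvH bands in each lane, leaving out LipB. Calculate the fraction modified as lower / (upper + lower). The shift is established only as a qualitative readout, so calibrate with known proportions of the two forms.
7. Quench separate aliquots at selected times in 0.1% trifluoroacetic acid. Resolve them by C18 reversed-phase HPLC with an acetonitrile gradient and integrate at 220 nm. The apo form elutes first. Prefer this measurement for kinetic constants, and confirm the product by intact mass.

When octanoyl-acyl carrier protein (ACP) is the donor, run it alone as well, because E. coli ACP appears near 18 kDa, about double its true mass. Its own apo, holo and octanoyl forms call for native PAGE. For any other acceptor or acyl chain, try modified and unmodified standards on both gel types before choosing.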